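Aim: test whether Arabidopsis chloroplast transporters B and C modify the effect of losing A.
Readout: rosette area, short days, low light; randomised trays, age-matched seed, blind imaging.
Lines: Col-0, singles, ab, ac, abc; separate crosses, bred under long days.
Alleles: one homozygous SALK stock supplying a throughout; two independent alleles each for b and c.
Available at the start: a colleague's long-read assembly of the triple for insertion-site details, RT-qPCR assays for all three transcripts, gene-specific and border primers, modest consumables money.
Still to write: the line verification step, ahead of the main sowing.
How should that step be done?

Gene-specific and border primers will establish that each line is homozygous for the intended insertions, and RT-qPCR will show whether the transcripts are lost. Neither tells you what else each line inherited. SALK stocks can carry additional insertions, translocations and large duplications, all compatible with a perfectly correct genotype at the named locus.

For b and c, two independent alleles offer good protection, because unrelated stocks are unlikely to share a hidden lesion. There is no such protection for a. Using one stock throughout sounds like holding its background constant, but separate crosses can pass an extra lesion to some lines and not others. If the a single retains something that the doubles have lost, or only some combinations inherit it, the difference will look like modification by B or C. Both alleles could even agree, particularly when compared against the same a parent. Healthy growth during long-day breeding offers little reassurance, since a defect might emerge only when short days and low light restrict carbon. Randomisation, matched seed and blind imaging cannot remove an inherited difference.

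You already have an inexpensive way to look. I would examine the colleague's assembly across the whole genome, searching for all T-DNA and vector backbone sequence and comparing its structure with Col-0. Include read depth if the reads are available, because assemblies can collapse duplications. That describes the triple, but can it stand for the single and doubles, even close to a? Tight linkage preserves what each founding plant carried without guaranteeing that the founders were alike, and the information here cannot resolve that. As a matter of observation, lines from one PCR-homozygous stock can differ by a large duplication right beside the shared insertion, with doubles carrying it while the triple is clean. Evidence is limited and the frequency unknown, but such a difference could pass for modification by B or C.

Write the step so that each line carrying a gets its own structural check, in addition to genotyping and RT-qPCR. Sequence Col-0 and those lines from the experimental seed generation to about tenfold depth, roughly 1.4 gigabases each, using short reads to limit cost. Plot depth in 10-kilobase windows, divided by the genome median, over several hundred kilobases on both sides of A. A sustained rise from 1 to about 1.5 or 2 indicates a duplication. Rebuild any affected line from a checked parent, and sow when all pass.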